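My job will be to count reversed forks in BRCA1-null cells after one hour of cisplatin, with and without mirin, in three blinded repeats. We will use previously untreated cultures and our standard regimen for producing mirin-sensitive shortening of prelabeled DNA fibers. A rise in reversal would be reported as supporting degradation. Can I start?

I'd be inferring a mechanism from a blocker, which misleads when a second susceptible process moves the same readout. Aminooxyacetate, meant to stop bacterial sulfide production, can raise output, probably by stopping consumption too. Mirin likewise suppresses gaps behind forks and may nudge repriming forks into reversal, so it can restore reversed forks where little degradation occurs.

But that false diagnosis belongs to cells whose nascent tracts stay intact, as can happen after a pre-dose. Under our regimen the tracts shorten, and mirin prevents it, so degradation has independent support. Low reversal and shortened tracts, both rescued, are just the conditions in which the conventional reading holds. I'll start as planned.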